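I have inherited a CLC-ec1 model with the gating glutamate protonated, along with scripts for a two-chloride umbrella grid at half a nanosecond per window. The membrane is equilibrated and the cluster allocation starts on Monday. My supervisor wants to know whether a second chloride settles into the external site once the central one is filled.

These scripts control only the ions. However, F357 binds chloride through its amide, so its outward-pointing side chain matters too. Occasional χ1 flips won't equilibrate in half a nanosecond and could wipe out the very minimum I'm seeking, however good the overlap.

I'll confirm the slow torsion in my traces, then run two complete grids, with χ1 restrained near −160° and −70°, and solve WHAM separately. Afterward I'll profile χ1 at fixed empty, central-only, external-only and double occupancy. Whichever rotamer stabilizes two chlorides should also be favored when both are bound.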